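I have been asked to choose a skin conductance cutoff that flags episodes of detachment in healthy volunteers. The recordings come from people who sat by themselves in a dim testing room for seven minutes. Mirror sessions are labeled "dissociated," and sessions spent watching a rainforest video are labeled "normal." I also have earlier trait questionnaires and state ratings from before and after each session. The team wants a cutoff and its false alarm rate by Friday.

My "normal" recordings come from people passively watching scenery, alone, in low light. That activity raises absorption, and in average and high dissociators it also raises depersonalization/derealization (DPDR). Some of my supposed negatives are therefore probably positives. If I optimize a cutoff against these labels, I could count correct detections as false alarms or discard a useful signal.

First I will model DPDR as condition × time × trait, with a random intercept for each person, and estimate the rainforest group's own change at low, average, and high trait scores. If it rises, I cannot get a trustworthy false alarm rate from these labels. Keeping only low dissociators won't rescue me, since they may not respond to the mirror either.

What I most need is a new reference group reading a factual article in that room, under that lighting, for seven minutes. Reading has limited validation and can still be absorbing, so I will score absorption separately and verify that DPDR barely moves. On Friday I will present the label check and request those sessions.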